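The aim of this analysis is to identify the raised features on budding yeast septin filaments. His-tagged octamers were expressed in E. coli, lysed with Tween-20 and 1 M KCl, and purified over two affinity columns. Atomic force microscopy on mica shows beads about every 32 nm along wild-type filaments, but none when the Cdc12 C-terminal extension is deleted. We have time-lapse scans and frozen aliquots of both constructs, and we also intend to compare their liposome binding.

The natural first move is to assign the beads to the deleted extension. However, that extension contains a membrane-binding helix, and bacterial lipid held there would show the same spacing and the same loss on deletion. Salt does not break hydrophobic contacts, so purification may leave such lipid in place. This possibility rests on imaging and deletions alone, which makes the chemical tests in steps 2 and 3 our priority.

1. We will inspect scans of both constructs, taken without added lipid, for beads that fuse or spread into patches 4–5 nm thick. Allowing for tip broadening, we will compare bead volumes with the extension's expected volume, about 1.2 nm³ per kDa.
2. We will extract every batch and a buffer blank with chloroform and methanol. Mass spectrometry will test for phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and leftover Tween-20, which could also cluster.
3. We will assay phosphorus in the washed organic phase, since septin-bound nucleotide inflates total phosphate. A lipid spike will establish recovery, and standards will set the detection limit. We will calculate r as moles of phospholipid divided by moles of octamer.
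4. If lipid is found, we will wash immobilized protein with CHAPS before tag cleavage, dialyze out the detergent, and recheck r and octamer integrity.
5. We will image the stripped protein before and after adding lipid. Loss and return of the beads on intact filaments would strongly support lipid.
6. We will compare liposome binding once r is low and similar in both constructs, ideally below the number of binding sites. Occupied sites might understate the mutant's defect. That is untested, so we will also measure apparent affinity before and after stripping.

Beads of fixed, domain-sized volume with negative, sensitive assays will be reported as probably protein. Fusing beads without chemical confirmation will be called putative co-purified lipid clusters.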